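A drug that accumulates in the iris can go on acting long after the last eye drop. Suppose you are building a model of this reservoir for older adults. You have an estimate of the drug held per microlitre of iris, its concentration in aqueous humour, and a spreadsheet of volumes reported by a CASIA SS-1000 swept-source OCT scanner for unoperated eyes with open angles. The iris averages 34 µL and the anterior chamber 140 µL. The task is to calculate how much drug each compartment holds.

Correct the iris volume before multiplying by concentration. Even on sharp scans, automatic outlines tend to cut off the iris root and pupil margin, so the calculated reservoir would be up to about a tenth too small. If you can obtain the images, extend the outlines to the ciliary body junction and pupil edge, then recompute. Otherwise, provided the software is comparable, add about 3-3.5 µL, giving roughly 37 µL. Label this an estimate, and run the model with additions from 0 to 8 µL because eyes vary. The chamber reads only about 1% high, which barely affects its drug content.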